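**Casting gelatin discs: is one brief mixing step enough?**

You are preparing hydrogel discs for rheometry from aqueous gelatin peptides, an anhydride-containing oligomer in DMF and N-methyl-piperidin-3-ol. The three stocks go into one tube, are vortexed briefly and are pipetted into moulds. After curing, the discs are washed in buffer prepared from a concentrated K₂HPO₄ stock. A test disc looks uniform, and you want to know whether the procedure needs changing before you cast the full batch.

**Assessment.** Keep the procedure as it is. The order of addition matters when concentrated K₂HPO₄ is the base in the reaction mixture. That stock produces a white precipitate where it meets the peptide, probably by local salting out. If oligomer is already present, cross-linking starts before the solid has redissolved, leaving a weak, uneven gel. Such recipes need peptide and phosphate mixed for at least 30 s, and until clear, before the oligomer goes in.

Your base is N-methyl-piperidin-3-ol. Phosphate reaches the discs only as wash buffer, after the network has formed, so it cannot disturb the mixing. A separate premixing step is not expected to help.

**Action.**

1. Set out the moulds beforehand, because gelation with the organic base takes only a few minutes at room temperature.
2. Combine the three stocks, vortex briefly and fill the moulds promptly.
3. Cure and wash the batch as you did the test disc.
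4. Measure swollen storage modulus as planned, keeping the washing and swelling times the same for every disc.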